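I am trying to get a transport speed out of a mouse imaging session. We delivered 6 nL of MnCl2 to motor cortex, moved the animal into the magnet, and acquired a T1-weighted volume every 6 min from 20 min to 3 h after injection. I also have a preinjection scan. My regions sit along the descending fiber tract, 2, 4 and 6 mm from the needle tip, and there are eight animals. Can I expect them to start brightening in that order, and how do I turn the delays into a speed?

Most people would first plot onset time against distance and fit a line, and that is the right analysis here.

Ordering regions by distance fails when scans come long after the manganese has arrived, as in a comparison of 6 with 24 h. By then a small cortical deposit is emptying, and brightness reflects continuing supply minus clearance. A remote target can fade while a nearer one gains. You, however, imaged every 6 min during the journey. At roughly 5 mm/h, your regions should be reached at about 24, 48 and 72 min, so your frames can resolve successive arrivals.

1. Align all volumes to the preinjection scan, and normalize intensity to tissue well away from the labeled pathway.
2. Locate the dark injection core in the earliest images. Measure each distance from there along the curve of the tract.
3. Place regions about 0.3 mm wide and extract the mean intensity S in every frame.
4. Calculate percent enhancement as 100 × (S(t)/S(pre) − 1). Use the preinjection reference, because manganese may already be in your first region by 30 min.
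5. Define onset identically everywhere, for example as the first of three consecutive frames more than three noise standard deviations above baseline. If the nearest region is bright in the first frame, its onset was missed, so replace it with a point farther along.
6. Fit onset = intercept + slope × distance, with animal as a random effect. The speed is 1/slope, and the intercept absorbs any shared uptake delay.
7. Inspect the residuals and report a confidence interval. Check tissue beside the nearest region to make sure the signal follows the tract and is not simply diffusing from the injection.

Report the result as an apparent speed, since weak signals cross a threshold later. The 5 mm/h figure comes from optic nerve, so your tract may give a somewhat different value.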